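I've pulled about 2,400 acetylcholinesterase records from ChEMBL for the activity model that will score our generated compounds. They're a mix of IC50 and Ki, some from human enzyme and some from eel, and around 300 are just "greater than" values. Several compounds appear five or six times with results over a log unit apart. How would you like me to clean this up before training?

I'd train on human IC50 values, converted to pIC50. Keep Ki and eel data as separate tasks if the human set proves too small, since neither converts reliably.

First standardise structures, strip salts, and remove records ChEMBL flags as duplicates or suspect. Take the median of replicates within a log unit. For wider spreads, check the papers (a gap of exactly three logs suggests a unit error), and drop compounds with no clear consensus.

Keep the "greater than" values, because your scorer needs to see inactives. Use a censored regression loss or, more simply, a companion classifier that counts limits of 10 µM or higher as inactive and omits lower ones.

Validate with a scaffold split, and flag generated compounds far from the training set, where high scores are least trustworthy.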